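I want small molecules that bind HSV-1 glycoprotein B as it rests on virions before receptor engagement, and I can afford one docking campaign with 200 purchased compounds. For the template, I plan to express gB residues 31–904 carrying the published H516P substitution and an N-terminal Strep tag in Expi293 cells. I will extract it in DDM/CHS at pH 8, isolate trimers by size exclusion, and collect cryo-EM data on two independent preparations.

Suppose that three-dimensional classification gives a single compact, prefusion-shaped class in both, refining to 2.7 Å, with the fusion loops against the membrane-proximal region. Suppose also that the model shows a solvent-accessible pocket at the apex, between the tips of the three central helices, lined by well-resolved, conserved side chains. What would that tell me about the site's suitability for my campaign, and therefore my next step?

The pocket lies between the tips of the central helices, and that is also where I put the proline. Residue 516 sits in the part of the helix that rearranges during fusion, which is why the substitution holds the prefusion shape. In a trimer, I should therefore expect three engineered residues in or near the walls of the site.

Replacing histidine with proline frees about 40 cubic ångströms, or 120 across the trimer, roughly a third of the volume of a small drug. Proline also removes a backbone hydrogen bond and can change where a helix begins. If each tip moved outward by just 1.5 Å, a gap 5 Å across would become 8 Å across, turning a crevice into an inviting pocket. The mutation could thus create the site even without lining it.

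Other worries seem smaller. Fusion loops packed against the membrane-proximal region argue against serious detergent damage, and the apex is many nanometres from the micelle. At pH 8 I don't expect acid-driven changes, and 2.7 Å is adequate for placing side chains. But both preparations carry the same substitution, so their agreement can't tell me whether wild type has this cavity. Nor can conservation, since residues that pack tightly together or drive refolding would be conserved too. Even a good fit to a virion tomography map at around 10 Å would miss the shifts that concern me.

Beyond those local shifts, though, have I trapped the resting state at all? A substitution that blocks the postfusion form need not hold gB at the start of its pathway. If the resting apex needs straight, tightly bundled helices, proline would penalize that state too, and the protein could collect in an early intermediate with its tips spread apart. Such a trimer could still look compact, keep its fusion loops in place and give one sharp class in both preparations. A cavity between the tips is just what that opening would produce. The risk is therefore that my pocket belongs to a different conformation and is sealed on most resting spikes.

I'll hold the purchase and solve wild-type residues 31 to 904 under the same extraction conditions, since another untested stabilizing mutation could also trap an intermediate. I'll subclassify the prefusion-shaped particles to separate closed from open apices. If the pocket remains accessible in the predominant resting form, I'll dock against that model. If it is sealed, my 200 compounds will go to another site.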